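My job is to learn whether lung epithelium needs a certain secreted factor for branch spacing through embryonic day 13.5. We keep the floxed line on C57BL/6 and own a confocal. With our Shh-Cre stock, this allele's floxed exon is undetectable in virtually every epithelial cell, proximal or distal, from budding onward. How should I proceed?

I might end up trusting a negative from one driver. That misleads when untouched cells remain to do the work. It's probably why Shh-Cre can miss Wnt5a branching defects seen with the later Sox9-Cre, though reports conflict and each pairing needs checking.

For this pairing, the check is already in hand. Loss is essentially complete, cell by cell, throughout my window, leaving no epithelial reserve to mask anything.

I'll use Shh-Cre with the usual Cre-only controls and measure normalized spacing of identified branches at days 12.5 and 13.5. If it is normal, I can call the epithelial gene dispensable for that trait at those stages.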